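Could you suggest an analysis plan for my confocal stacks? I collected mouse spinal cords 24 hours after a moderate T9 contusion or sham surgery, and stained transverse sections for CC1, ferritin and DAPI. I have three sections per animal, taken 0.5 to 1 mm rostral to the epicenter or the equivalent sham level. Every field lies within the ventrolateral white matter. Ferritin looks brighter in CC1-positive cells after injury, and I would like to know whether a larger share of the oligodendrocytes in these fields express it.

Most people would first count CC1-positive cells as mature oligodendrocytes and score each for ferritin. For your images, that is the right approach.

It becomes unsafe in injured grey matter. By 24 hours after contusion, neurons near the lesion can become CC1-positive, so a neuronal protein can appear to have been induced in oligodendrocytes. Assigning that signal requires independent markers such as NeuN and SOX10. Your fields all lie in white matter, away from those neuronal cell bodies, and CC1 remains usable there after injury. You can work with the stains you have.

1. Code the files so that the scorer does not know the group. Keep section levels matched, because the response to injury varies with distance.
2. Set a ferritin threshold using your negative controls, and apply it to all stacks acquired with the same settings.
3. With the ferritin channel hidden, mark each CC1-positive cell body surrounding a DAPI-stained nucleus. This keeps bright ferritin from influencing which cells you select.
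4. Reveal ferritin and score the marked cells in individual optical planes. A projection can merge signal from cells at different depths.
5. For each mouse, divide the number of double-positive cells by the total number of CC1-positive cells. Record CC1-positive cell density too, since cell loss can also shift a percentage.
6. Compare the injured and sham groups using one value per mouse, and give the difference with its confidence interval. Sections from the same animal are not independent replicates.

Report the outcome as the percentage of mature oligodendrocytes expressing ferritin in ventrolateral white matter at 24 hours, and state the distances you sampled.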